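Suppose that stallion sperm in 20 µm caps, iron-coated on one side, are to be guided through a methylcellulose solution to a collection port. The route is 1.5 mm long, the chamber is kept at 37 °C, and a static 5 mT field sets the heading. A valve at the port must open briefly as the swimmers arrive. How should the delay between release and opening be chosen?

The problem appears to separate neatly into thrust from the cell, resistance from the load and direction from the controller. But the controller works by restricting the motion of the very thing that generates thrust. Where a motor is compliant and sensitive to load, such a restriction can change how far each cycle takes it. Here magnetic torque opposes the swinging of cap and head. If that improves propulsion, a delay based on unguided swimming will open the valve after the cells have arrived.

For capped bull sperm in watery medium, a static 5–10 mT field increases speed about 1.6–1.7 times at constant beat frequency, probably by way of an altered waveform. Simulations that prescribe the beat miss nearly all of this. With another species and a viscous fluid, the factor is unknown and has to be measured.

Record swimmers in the actual methylcellulose solution, with and without 5 mT, starting with three seconds at about 500 frames per second. Smooth the tracks over about 0.1 seconds and compare both frequency and distance per beat. Next, toggle the field on individual cells to see whether any change reverses, and confirm that empty caps do not drift. Finally, divide 1.5 mm by each guided cell's rate of approach to the port, and set the valve's delay and open period to cover that spread of times.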